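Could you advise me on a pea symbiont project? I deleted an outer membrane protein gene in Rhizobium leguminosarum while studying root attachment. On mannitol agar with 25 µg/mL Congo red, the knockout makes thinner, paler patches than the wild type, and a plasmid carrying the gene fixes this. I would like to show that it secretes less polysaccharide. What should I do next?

The usual move is to quantify patch color, but Congo red itself may be inhibiting your knockout. Envelope defects can cause this, and your plasmid would rescue it as well.

Titer both strains in triplicate with and without dye, then compare their with-dye/without-dye ratios. Separately, stain with calcofluor white and trypan blue at doses allowing equal growth, checking that each distinguishes wild type from a known nonproducer. A lower ratio with normal staining supports dye sensitivity without detectable polysaccharide loss. Evidence across species is thin, so let these plates decide.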